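Nine copies of the Myc tag hang from the end of a mutant yeast protein, Net1, simply to make it detectable. With them, the mutant reportedly worsens certain defects in finishing mitosis. Without them, it relieves those defects. The evidence is thin, and the mechanism unknown.

Notice what is general here. A labelled molecule can give a perfectly clear answer that belongs only to that labelled version, and nothing in the result warns you.

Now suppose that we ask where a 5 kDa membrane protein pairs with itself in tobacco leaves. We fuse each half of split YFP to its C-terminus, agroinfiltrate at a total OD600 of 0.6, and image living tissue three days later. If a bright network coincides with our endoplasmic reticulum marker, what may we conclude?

Our YFP halves correspond to the Myc tag, and the bright network to that clear genetic result. The cases share a logic, though perhaps no mechanism. Here, fragments of 9 and 18 kDa can divert a tiny protein, probably by covering a nearby sorting signal. We could announce an ER complex when the native one lives on mitochondria. So far, we know only where these particular fusions meet.

The geneticist can remove the tag. We would lose our fluorescence, so we move it. Build the N-terminal pair, and image both designs against mitochondrial, plastid and ER markers. Drop to a total OD600 of about 0.3 and titrate, because heavier expression can add compartments or produce aggregates. And when you test this protein with a different partner, remember that the two reciprocal pairings can both shine while showing different organelles. Image both against every marker, whichever puts the smaller fragment on the smaller protein.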